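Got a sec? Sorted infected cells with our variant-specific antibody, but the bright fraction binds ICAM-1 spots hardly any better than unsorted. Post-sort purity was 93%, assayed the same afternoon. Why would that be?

My first suspect is the sorting antibody. It's still on the cells that afternoon, and together with any secondary it can mask the ICAM-1 binding site, cancelling out your enrichment. Put the sorted cells back into culture for one or two cycles, then assay mature trophozoites without staining them. Stain a separate aliquot to confirm they're still enriched.

For a quick check, compare untreated, stained but unsorted, and unstained mock-sorted cells at matched stage, parasitaemia and haematocrit. A drop with staining alone means masking. A drop with mock sorting means handling damage, which regrowth also fixes; next time, use a 100 µm nozzle and collect into complete medium.

Look at your presort percentage too. If it was already 70%, reaching 93% only buys about 1.3-fold. Crowded spots can also hide a difference, so titrate ICAM-1 from about 50 down to 1 µg/ml, with a BSA spot and an anti-ICAM-1 block for specificity.

If regrown, still enriched cells bind no better, this variant may not be your main ICAM-1 binder. Grow the dim fraction alongside, since equal or better binding there would suggest another variant contributes. In that case, pan on ICAM-1 for three rounds and see which var rises by ring-stage qPCR.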